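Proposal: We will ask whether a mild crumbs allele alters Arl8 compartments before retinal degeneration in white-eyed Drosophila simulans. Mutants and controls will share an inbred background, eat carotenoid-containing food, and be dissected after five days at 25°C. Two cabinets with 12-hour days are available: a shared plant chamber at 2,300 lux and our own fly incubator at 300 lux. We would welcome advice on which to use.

Review: Genetic background would be most reviewers' first objection, but the shared inbred stock answers it.

I am more interested in the fact that the cabinets impose very different demands on the pathway being measured. A cell with reduced capacity may be indistinguishable from a normal one until that capacity is needed. Choosing the kinder environment can therefore erase the contrast.

In white-eyed D. melanogaster with a mild crumbs allele, early Arl8 enlargement requires light, probably because rhodopsin turnover keeps the lysosomes busy. Even the normal control pattern appears reliably only with bright days. I suspect that your fly incubator would favour a null result, which might be mistaken for a difference between species.

Start with the plant chamber. In the melanogaster mutant, 12-hour days at 2,100–2,500 lux with dark nights reveal the change and leave the retina intact for ten days. Measure the light at the vials, and make sure that other users don't light the chamber at night, since continuous exposure produces clusters in controls too.

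Your species, allele and lamps need their own calibration, because some other fly mutants degenerate within ten days at 1,200–2,000 lux despite dark nights. Please add a pilot sampled on days three and five, about six hours after lights-on. Look for Arl8 rows near the rhabdomere bases in controls, and stain mutants with phalloidin. If their rhabdomeres deteriorate, shorten or dim the exposure before running the full comparison.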